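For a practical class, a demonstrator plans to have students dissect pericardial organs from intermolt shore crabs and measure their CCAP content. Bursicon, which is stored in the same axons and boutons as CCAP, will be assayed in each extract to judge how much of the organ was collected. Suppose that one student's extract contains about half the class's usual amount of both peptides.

**When can a reference peptide give false reassurance?**
It can do so when the target is concentrated somewhere that the reference is not. In these organs, ETH gathers beside the branchiocardiac veins while bursicon ranges widely. Incomplete organs can give very little ETH, so steady bursicon should not be taken as proof that all the ETH was collected.

**Does that concern apply to this class?**
It does not. The target is CCAP, which occupies the same axons and boutons as bursicon. Whichever piece a student leaves in the crab, both peptides stay behind with it. CCAP also lacks the erratic yields seen with ETH, so bursicon is a suitable guide to its recovery.

**How should the low extract be handled?**
Compare its bursicon with that of intact organs from similarly sized crabs, and calculate its ratio of CCAP to bursicon. Half the bursicon with an unchanged ratio is what partial recovery would produce, and gives no evidence of selective CCAP loss. Flag the extract as a probable partial dissection, and keep using bursicon as planned.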